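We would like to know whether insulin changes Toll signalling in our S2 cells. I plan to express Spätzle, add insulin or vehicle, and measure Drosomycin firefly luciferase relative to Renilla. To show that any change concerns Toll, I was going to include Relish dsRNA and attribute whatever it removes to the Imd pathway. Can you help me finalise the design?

Make that attribution with Imd dsRNA instead. Relish silencing is known to lower the Spätzle-induced reporter in one S2 stock where Imd silencing changes nothing. If yours behaves likewise, you could credit insulin's effect to the wrong pathway. Other labs' results are mixed, so begin with a pilot.

1. Use 1.2×10^5 cells per well in a 96-well plate at 26°C. Add 0.4 μg of GFP, Imd, MyD88 or Relish dsRNA with your plasmids, in triplicate, with and without Spätzle.
2. Read at 48 h. Against GFP, induction should disappear with MyD88 dsRNA and persist with Imd dsRNA.
3. In Spätzle-free wells, make sure Imd and Relish dsRNAs suppress an Attacin A reporter given heat-killed E. coli for 4 h.
4. With those controls working, reject Relish as a negative control if its normalised Spätzle signal is below that of GFP.

Next, cross insulin and vehicle with GFP, Imd and MyD88 dsRNAs, again with and without Spätzle, watching raw Renilla for shifts. Pursue Toll crosstalk if insulin alters the MyD88-dependent induction and still does so with Imd silenced.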